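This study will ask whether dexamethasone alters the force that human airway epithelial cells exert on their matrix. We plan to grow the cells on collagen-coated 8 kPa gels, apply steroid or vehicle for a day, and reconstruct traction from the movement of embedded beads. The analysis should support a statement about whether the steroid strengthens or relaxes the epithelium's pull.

A treatment's effect on epithelial traction can change sign between a nearly closed sheet and a closed one. This happens in a ureteric bud cell line on 25 kPa gels, where U0126 puts traction below control at about 80% confluence and above control at 100%. Treated traction is similar in both states, but closed controls pull only about a third as hard as nearly closed ones. Whether airway cells on softer gels respond this way to a steroid is an open question, so one coverage will not suffice for our claim.

We will therefore begin by crossing treatment with coverage. Two seeding densities will provide 80% and 100% cultures on the same day, and all four conditions will share a passage, gel batch and exposure time. The whole set will be repeated independently.

The outcome will be root mean square traction beneath the cells, with cell density recorded alongside. We will calculate steroid minus vehicle within each coverage, without pooling, and plot absolute values to show which arm accounts for any disagreement. If the signs differ, the conclusion will give both directions with their coverages.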